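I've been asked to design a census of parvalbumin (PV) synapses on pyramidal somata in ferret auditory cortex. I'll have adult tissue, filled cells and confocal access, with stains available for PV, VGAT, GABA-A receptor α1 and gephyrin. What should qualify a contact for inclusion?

I'm writing a membership rule, and if I base it on the classic example, less typical members will be excluded systematically. Requiring antibody capture to work in both directions does this to real subunits of protein complexes, possibly because some detach during handling.

My classic example has gephyrin. Demanding it could leave me a short census dominated by big boutons.

In mouse neocortex, it can be undetectable at 20–35% of verified somatic inhibitory synapses. Reports conflict, and I can't assume that figure for ferret. I'll qualify PV/VGAT contacts by α1 lying between bouton and soma, test my distance limit against shifted channels, and note gephyrin only afterwards. Before quoting absolute numbers, I'll check a sample of gephyrin-negative contacts by serial electron microscopy.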